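Cancer vaccine screens are meant to identify tumor proteins that killer T cells will attack. Testing mice at about ten days catches the response to the virus carrying the vaccine, but the response to a tumor's self-antigen can take a month, possibly because antiviral cells compete with it. Useful candidates get thrown away. Any screen risks this if it keeps time by a conspicuous early event while selecting for a later one.

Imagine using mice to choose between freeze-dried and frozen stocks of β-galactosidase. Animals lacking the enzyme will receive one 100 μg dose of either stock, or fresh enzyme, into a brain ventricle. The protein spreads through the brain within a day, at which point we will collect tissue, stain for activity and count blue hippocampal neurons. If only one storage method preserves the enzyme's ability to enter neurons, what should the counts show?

Here too, one event triggers the measurement and another decides the winner. Until the deciding event has begun, good and bad candidates look alike. Spread through the brain stands in for the antiviral response, and buildup within neurons for the tumor response. Expect counts near zero in every group, even with fresh enzyme, and color mainly around vessels. We might reject both storage methods and never see the real difference.

Activity takes about two days to become visible in these neurons, for reasons still unproven. Compare the stocks at 48 hours, adding a set at 72 to 96 hours if animals allow, since the peak is unknown. Leave vascular staining out of the counts and use untreated knockouts to define background. Reject a stock only at a time when fresh enzyme has clearly stained the neuronal layers.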